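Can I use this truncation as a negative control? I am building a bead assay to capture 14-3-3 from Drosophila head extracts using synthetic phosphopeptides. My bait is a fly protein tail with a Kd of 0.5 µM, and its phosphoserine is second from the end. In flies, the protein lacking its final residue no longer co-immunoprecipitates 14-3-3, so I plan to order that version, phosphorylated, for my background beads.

Those beads may capture plenty of 14-3-3, so use unphosphorylated peptide instead. In flies, the deletion can reduce both phosphorylation and affinity, together mimicking a knockout. Synthesis removes the phosphorylation defect.

Multiply your parent's Kd by roughly 3 to 25 and expect about 1.5 to 13 µM, which is tighter than some functional native motifs and enough for a pull-down. Few tails support that factor, so check by titration. To explain the fly result, measure phosphorylation separately on a phosphate-affinity gel with phosphatase-treated and serine-to-alanine controls.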